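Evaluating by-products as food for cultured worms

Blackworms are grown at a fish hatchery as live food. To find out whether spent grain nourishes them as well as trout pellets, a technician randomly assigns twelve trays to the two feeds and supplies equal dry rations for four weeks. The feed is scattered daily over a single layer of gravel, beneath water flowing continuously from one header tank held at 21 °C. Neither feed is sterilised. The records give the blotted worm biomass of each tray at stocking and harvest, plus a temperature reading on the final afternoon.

Most people would begin by comparing biomass gain between the feeds, and here that is the right choice. It becomes unsafe when animals live within a large, moist mass of decomposing food. Such masses trap heat, and different feeds peak on different days, so neither a common room nor a common final reading establishes a common temperature history. Core measurements throughout rearing are then needed before a difference is called nutritional.

The hatchery's feed lies scattered in running water from a single regulated supply. Any heat from decay is washed away at once, leaving no means for one diet to warm its worms more than the other. The analysis can proceed without further temperature work.

First, check that biomass was blotted and weighed in the same way on both dates, since clinging water adds substantially to the weight of small worms.

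Second, calculate a growth rate for each tray, in percent per day, as 100 × ln(harvest biomass / stocked biomass) / 28. Total biomass is appropriate because blackworms multiply by fragmentation, so a thriving culture need not contain larger individuals.

Third, plot the tray values by feed. Check any unusual value against the husbandry notes for escapes or recording mistakes, and retain it unless there is a documented reason for exclusion.

Fourth, subtract the mean rate on pellets from the mean rate on grain. The standard error of this difference is √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation among trays on a feed and n is the number of those trays. Multiply it by the appropriate t value, using Welch's degrees of freedom, to obtain the margin for a 95% confidence interval.

Finally, compare that interval with the largest reduction in growth the hatchery would accept. A clear deficit means that spent grain is the poorer food at this ration. An interval spanning both acceptable and unacceptable losses calls for more trays.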